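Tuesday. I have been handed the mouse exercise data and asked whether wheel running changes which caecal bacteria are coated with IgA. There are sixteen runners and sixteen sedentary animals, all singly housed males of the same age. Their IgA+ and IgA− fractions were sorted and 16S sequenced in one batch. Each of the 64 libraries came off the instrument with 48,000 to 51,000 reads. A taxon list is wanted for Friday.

Do I need a depth covariate? I would if a mouse's two fractions had started with quite different read totals, since that can influence the IgA index even after rarefying. Here, though, the most extreme possible log2 ratio is log2(51,000/48,000), about 0.09. Every pair is essentially balanced, so the ordinary analysis will do.

I'll rarefy, filter sparse taxa and calculate −(log pos − log neg) / (log pos + log neg) from proportions with a pseudocount. Then I'll compare runners with sedentary mice, control the false discovery rate and bootstrap the hits.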